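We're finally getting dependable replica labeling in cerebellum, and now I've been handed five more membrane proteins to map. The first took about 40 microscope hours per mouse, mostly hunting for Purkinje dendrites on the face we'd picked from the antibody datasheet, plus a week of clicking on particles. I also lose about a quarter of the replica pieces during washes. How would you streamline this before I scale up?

Tackle the hunting first, since it costs microscope time. Trim slices to the molecular layer of one lobule before freezing, and co-label with a Purkinje marker using a distinct gold size, such as 5 versus 15 nm. GluD2 marks spines, while mGluR1 also helps with shafts, though some interneurons express it. Map at low magnification, then batch-acquire marked positions in SerialEM or equivalent.

Pilot each antibody on one mouse and inspect both faces. Intracellular epitopes normally label the P-face and extracellular ones the E-face, but the datasheet can't tell you which half retains the protein. The immunogen can also mislead: K57/1, raised against an extracellular loop of Kv4.2, labels the P-face in fixed brain, for unknown reasons. Accept labeling on an unexpected face if it disappears in knockout tissue and matches a second antibody. Choose your marker for the face that works.

For counting, try Darea or GoldDigger, or Fiji thresholding with size and circularity filters. Your hand-clicked images are a ready validation set. Keep checking about 10% manually, and subsample the first dataset to see how few dendrites give a stable mean per mouse.

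To reduce losses, keep replicas in one porcelain well and exchange solutions under a dissecting microscope, never draining fully. Precoat tools with BSA and include 0.05% Tween 20 to limit sticking. If pieces are fragmenting, try grid-glued replicas.

Run one protein through this workflow before starting the other four.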